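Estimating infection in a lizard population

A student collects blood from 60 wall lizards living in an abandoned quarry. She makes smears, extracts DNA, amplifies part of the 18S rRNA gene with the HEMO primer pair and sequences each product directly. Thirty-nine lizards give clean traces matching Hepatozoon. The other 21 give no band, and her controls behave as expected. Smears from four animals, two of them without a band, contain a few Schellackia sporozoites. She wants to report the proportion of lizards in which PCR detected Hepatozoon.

The HEMO pair is specific to hemogregarines, the group that includes Hepatozoon, so these results can be scored as they stand.

Schellackia would be a concern had the screen used HepF300/HepR900. That pair favors eimeriorinids such as Schellackia and Lankesterella in mixed infections, and it can return a clean eimeriorinid sequence from a lizard that also carries Hepatozoon. Such an animal remains undetermined until a hemogregarine-specific PCR, melt-curve qPCR or a smear showing gamonts settles its status. This student used a specific PCR from the outset, so Schellackia was not competing for her primers. The four lizards with sporozoites need no additional test.

She should count the 39 sequence-confirmed animals as positive and the other 21 as not detected, including the two with sporozoites but no band. Detected prevalence is 39/60, or 65%, which she can report with an ordinary binomial confidence interval. As usual, her report should name the tissue and the assay, because conventional PCR can miss light infections. The Schellackia observations are listed separately as microscopy findings.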